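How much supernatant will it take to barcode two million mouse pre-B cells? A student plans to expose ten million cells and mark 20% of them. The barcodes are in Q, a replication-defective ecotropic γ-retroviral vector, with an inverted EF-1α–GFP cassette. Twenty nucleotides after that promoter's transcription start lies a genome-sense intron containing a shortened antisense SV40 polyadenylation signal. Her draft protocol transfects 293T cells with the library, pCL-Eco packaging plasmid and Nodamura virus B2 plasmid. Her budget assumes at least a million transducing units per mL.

A quick division gives 2 mL, but it credits her mix with a titer that belongs to a preparation without B2. Working forward from the producer cell shows what to change.

1. The genome and the inverted cassette are transcribed in opposite directions. This costs titer, probably through double-stranded RNA.

2. Her intron is designed to end the opposing transcript early and splice out before packaging. B2 suppresses RNA interference. Each helps separately.

3. The gains cannot be multiplied. In ecotropic Q made in 293T cells, B2 lowers titer when the inverted EF-1α cassette carries this intron. The intron alone beats B2 alone and gives roughly a million units per mL.

4. She should therefore omit B2 and transfect 2 μg of library plasmid and 2 μg of pCL-Eco per 9.5 cm² well with calcium phosphate.

5. When few target cells turn green, most green cells represent one transducing unit. She should titer on her pre-B cells and use wells under 25% positive, where titer = positive fraction × cells seeded ÷ mL of supernatant.

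6. Rearranging gives volume = desired fraction × cells exposed ÷ titer. She needs 0.20 × 10,000,000 units, which is 2 mL if her measured titer is a million per mL.

7. At a fixed volume, marked cells fall roughly in proportion to titer. An unnoticed loss from B2 would leave her following fewer lineages than she intended.

"Can I count on 2 mL being enough once B2 is gone?" the student asks.

No. Omitting B2 is the established choice for this vector, promoter and producer line, but the million is a round figure, and titer varies with the batch and the target cells. Make the library without B2, collect spare supernatant, and set the volume from your own titration.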